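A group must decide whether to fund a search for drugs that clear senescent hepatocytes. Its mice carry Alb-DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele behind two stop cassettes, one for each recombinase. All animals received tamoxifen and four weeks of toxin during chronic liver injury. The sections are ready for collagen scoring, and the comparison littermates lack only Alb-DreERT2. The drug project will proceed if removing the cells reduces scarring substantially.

**1. Could this comparison wrongly end the project?**

Yes. Dre leaves most hepatocytes behind one stop. If it leaks, repeated toxin adds scarring that these controls escape, understating the benefit.

**2. Which single control should inform the decision?**

Use Alb-DreERT2;DTR littermates without p16-CreERT2, given identical tamoxifen, toxin and injury alongside the ablation group. They share that background damage.

**3. Is the leak established?**

No, it is a proposed explanation with limited evidence. Check by comparing collagen in uninjured, tamoxifen-treated mice of that control genotype, with and without toxin.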